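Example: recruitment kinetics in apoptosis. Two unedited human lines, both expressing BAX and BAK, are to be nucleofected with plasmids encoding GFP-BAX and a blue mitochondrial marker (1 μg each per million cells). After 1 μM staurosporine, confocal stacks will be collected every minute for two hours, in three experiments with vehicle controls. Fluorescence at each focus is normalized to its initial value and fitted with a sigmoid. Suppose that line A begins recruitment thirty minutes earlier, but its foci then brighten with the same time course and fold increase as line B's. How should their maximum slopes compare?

The maximum slopes should be the same, because the two curves differ only by a shift along the time axis. We can write the normalized fluorescence as

F(t) = 1 + A/[1 + exp(−k(t − t½))],

where A is the rise above baseline, k sets the steepness and t½ is the midpoint. The slope is greatest at the midpoint, where it equals Ak/4. The same fold increase means the same A, and the same time course means the same k. Line A's earlier start changes only t½, which does not appear in that expression.

One might wonder about the unlabelled BAX and BAK in these unedited cells. They could compete with GFP-BAX for places in a growing focus, or help to recruit it, and their amounts may differ between the lines. To change this comparison, though, they would have to make the fluorescence rise by a different factor or over a different time in one line than in the other. We are told that both are the same, so whatever the native proteins contribute is already included in the curves being fitted. Unlabelled BAX that simply dilutes the tagged protein by a constant fraction would also cancel when each focus is normalized to its initial value. The native proteins would matter for counting the total molecules added per minute, but the normalized slope does not require that count.

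The first reading therefore stands. Line A will reach its midpoint about thirty minutes before line B, and their maximum slopes, expressed as fold change per minute, will agree within experimental scatter. The lines differ in how long they take to initiate recruitment, while GFP-BAX accumulates at the same relative rate once it has begun.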